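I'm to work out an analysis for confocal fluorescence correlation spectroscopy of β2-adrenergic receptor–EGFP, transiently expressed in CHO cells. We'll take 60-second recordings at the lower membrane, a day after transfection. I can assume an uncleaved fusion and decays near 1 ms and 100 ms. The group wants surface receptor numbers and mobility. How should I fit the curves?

The word "surface" bothers me, because I'll collect light from a depth of about 2 µm to describe a layer 10 nm thick. Any sample that takes in a structure's surroundings lends it their contents. Microbiologists who grind up a lymph node and count colonies overestimate entry into its immune tissue, since bacteria lodged in the capsule and attached vessels grow too.

My capsule is the cytoplasm just above the membrane. An uncleaved fusion excludes free EGFP, but leaves whole receptors on internal membranes, and their movement can give a 1 ms decay. I'd have been tempted to call that blinking, as it's too quick for lateral diffusion. I would then have reported too large a dark fraction and too many surface receptors.

So I'll fit a slow 2D term plus a fast 3D term, all multiplied by photophysics initialised at 5–10 µs and held well below the fast time. I'll fix the focal shape by calibration and judge fits by weighted residuals. Before batch fitting, I'll record a few cells with the pinhole diameter doubled. Intracellular diffusion should take longer in the bigger volume, whereas true blinking should keep its timing.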